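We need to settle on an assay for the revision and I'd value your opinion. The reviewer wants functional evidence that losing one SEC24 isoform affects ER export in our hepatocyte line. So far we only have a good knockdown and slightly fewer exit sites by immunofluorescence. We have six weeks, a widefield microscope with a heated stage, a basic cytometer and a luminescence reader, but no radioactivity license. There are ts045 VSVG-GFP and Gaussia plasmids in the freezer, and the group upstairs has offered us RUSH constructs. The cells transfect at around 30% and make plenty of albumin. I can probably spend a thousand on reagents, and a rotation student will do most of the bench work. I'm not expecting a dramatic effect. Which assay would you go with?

I'd use RUSH and measure ER-to-Golgi arrival in fixed cells. It addresses ER export directly, works at 37°C, and makes 30% transfection adequate because you score individual cells. Fixed time courses are also manageable for a student.

1. Ask for two cargoes, since SEC24 isoforms are selective. VSVG is a reasonable choice for SEC24A or B, and a GPI-anchored reporter for C or D. The other provides a comparison.
2. Spend the first two weeks checking retention and timing. Transfect the reporter about 48 hours after the siRNA and assay the next day. If cargo leaks, suspect biotin in the medium, and switch to a biotin-free formulation or add avidin, washing it out before release.
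3. Add 40 µM biotin, fix at 0, 5, 10, 20 and 30 minutes, and stain for GM130. Adjust the times to cover the rising phase, where a modest delay shows best.
4. Measure Golgi over total cell fluorescence, blinded and at unsaturated exposures. Keep healthy bright cells, since the remaining isoforms may cope until cargo load is high. Report low, medium and high expressers separately, with the same boundaries across conditions and at least 50 cells per class at your key time point. Name high expressers (say, the top fifth of controls) as the main comparison beforehand. Load may not matter for your isoform, so plot transport against expression to check. Do three or four independent experiments, and use those as your replicates.
5. Include non-targeting siRNA, a second targeting siRNA or rescue, and a positive control such as SAR1A/B knockdown.

Alongside it, I'd spend part of the budget on an albumin ELISA for the right species. Wash well, collect serum-free medium over one to four hours, and measure lysates too. This adds an endogenous cargo with no transfection, which matters because a defect at high reporter load doesn't establish one at native levels. It does report the whole pathway, though, and albumin may not depend on your isoform.

If RUSH isn't behaving by week two, use ts045 VSVG, held at 40°C overnight and released at 32°C, with the same imaging analysis. Gaussia is easy, but as a largely bulk-flow cargo it could miss a selective defect, so it is more useful as a control for general secretion. If both reporters look normal even in bright cells, try depleting the partner isoform too (A with B, or C with D) to test for redundancy.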